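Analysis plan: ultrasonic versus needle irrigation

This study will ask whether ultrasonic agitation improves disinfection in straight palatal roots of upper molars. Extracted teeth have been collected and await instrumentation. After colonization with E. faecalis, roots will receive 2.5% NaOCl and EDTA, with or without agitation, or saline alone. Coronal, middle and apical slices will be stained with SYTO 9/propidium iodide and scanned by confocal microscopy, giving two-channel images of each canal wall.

**Main risk.** Red/total fluorescence will not be our measure of killing. Dentin eroded by NaOCl, especially alongside EDTA, can fluoresce red while bacteria-free, producing an outward decline that passes for disinfection. The ratio could therefore flatter whichever technique erodes more.

**Specimens.** No preparation step will involve NaOCl. We will instrument with saline, open tubules with minimal sonically activated 17% EDTA, and flush with ultrapure water.

**Controls.** Besides untreated infected and uninfected roots, each arm will have an uninfected counterpart, treated and imaged identically. These will measure an artifact that is still thinly documented and that saline cannot reproduce.

**Scoring.** Readers will identify intratubular bacteria at high magnification, disregarding matrix and wall staining. Unless the counterparts show negligible apparent killing, we will report imaging as confounded and rely on cultures from parallel roots.

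**Outcomes.** Two exploratory outcomes will appear together: killed area excluding the lumen, and the fraction of evaluable sectors (16 per slice) retaining green bacteria where irrigant penetrated.

**Models.** Area, logged if skewed, and beta-binomial sector counts will be modeled on treatment, level and sclerosis grade, with random tooth intercepts. Contrasts will be made within levels.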